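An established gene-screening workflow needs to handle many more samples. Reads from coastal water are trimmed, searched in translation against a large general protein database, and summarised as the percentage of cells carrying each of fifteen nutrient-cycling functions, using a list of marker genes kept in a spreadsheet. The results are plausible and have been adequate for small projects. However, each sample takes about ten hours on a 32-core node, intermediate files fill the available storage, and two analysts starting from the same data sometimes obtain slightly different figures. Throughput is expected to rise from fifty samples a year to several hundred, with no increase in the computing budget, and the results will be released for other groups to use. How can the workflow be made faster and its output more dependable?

The biggest gain will come from searching a small, purpose-built database, since nearly all the current effort goes on proteins that are never reported. Include diverse sequences for the fifteen functions, a set of universal single-copy genes for normalisation, and related proteins with other functions as decoys. Without decoys, reads from those relatives are assigned to the targets and inflate the percentages.

Trim with fastp and search with DIAMOND blastx, which should cut the time to well under an hour for typical samples. Set identity, alignment length and bit score thresholds for each marker using simulated reads, because E-value cutoffs do not transfer between databases of different sizes. For difficult pairs such as narG and nxrA, check just the candidate reads against the large database or a reference tree. Divide length-normalised marker coverage by single-copy coverage, with explicit rules for multicopy genes and functions with several markers.

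Even with tuned thresholds, one marker can overstate a function severalfold or give the wrong trend, probably through false matches. Where possible, count at least three required genes specific to each function, such as phnI, phnJ and phnM for C-P lyase, and automatically flag disagreement in abundance, taxonomy or trend. Check flagged reads against the large database, and the lowest gene for gaps in its references. If disagreement persists, publish each estimate and provisionally favour the lower, taxonomically plausible ones.

To control storage, stream trimmed reads into the search or use temporary files that are deleted automatically. Keep only raw reads, compressed hits, quality reports and final tables.

The analysts' differences probably come from software versions, settings or spreadsheet handling. Comparing their outputs step by step for one sample will show where they diverge. Then replace the spreadsheet with a version-controlled text file, and run everything through Snakemake or Nextflow with a pinned container, a checksummed database and fixed seeds. Record those versions in every output, and rerun a small test dataset after each change.

Before switching, compare the old and new workflows on ten to twenty varied samples, and on simulated communities of known composition that include genomes absent from the references. Agreement with the old results alone does not establish accuracy. Once satisfied, reprocess the earlier samples so that the whole series is comparable.

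Release the code and database under a DOI, with raw counts, uncertainty intervals and detection limits beside the percentages, so that other groups can distinguish absence from shallow sequencing.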